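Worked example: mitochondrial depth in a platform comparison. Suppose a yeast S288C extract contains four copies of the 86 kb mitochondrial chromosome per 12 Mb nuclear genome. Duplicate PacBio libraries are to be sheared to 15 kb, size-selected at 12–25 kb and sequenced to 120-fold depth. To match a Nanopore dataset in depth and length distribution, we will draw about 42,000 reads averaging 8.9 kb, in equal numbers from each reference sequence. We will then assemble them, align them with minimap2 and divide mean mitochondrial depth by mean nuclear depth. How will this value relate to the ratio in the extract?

Let's follow a mitochondrial molecule through. It starts at four copies per nuclear genome, gets sheared, and has to survive size selection. At 86 kb it can supply 15 kb fragments just as a nuclear chromosome can, so we expect little loss unless it was already badly broken. Could matching read lengths then favour it? We would need mitochondrial and nuclear reads to differ substantially in length, and common shearing and selection should leave them similar, so that effect is probably small.

Now our read reaches the draw, where its chance of being picked depends on which reference it belongs to. We have 16 nuclear chromosomes and one mitochondrial sequence, so each gets about 42,000/17, or 2,470 reads, totalling 22 Mb. Spread over 86 kb, that gives about 256-fold depth. The nuclear chromosomes together get 352 Mb over 12 Mb, or about 29-fold. Can we fill the mitochondrial quota? At roughly 480-fold starting depth we have about 41 Mb, or some 2,750 reads even at 15 kb, so probably yes.

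We will therefore get a ratio of about 8.7, a little over twice the true value of four. It is simply 12 Mb divided by 16 times 86 kb, and it would be the same for any copy number that filled the quota, in both duplicates. To retain information about the extract, we should sample from the pooled reads regardless of reference, matching only length and total bases, or calculate the ratio from the full dataset. Either should give about four, subject to real library bias.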